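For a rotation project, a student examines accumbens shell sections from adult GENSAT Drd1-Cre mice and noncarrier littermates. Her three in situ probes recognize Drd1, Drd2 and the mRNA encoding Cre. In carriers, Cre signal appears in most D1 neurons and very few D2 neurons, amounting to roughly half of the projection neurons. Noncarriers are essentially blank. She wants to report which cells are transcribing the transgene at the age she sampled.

**1. When would expecting a clean split between D1 and D2 cells be misleading with this driver?**

It can mislead when the measured transcript comes from an inherited floxed gene. Most shell D2 neurons can lose that mRNA too, perhaps through irreversible recombination earlier in life, although the evidence is limited. Both populations must then be compared with Cre-negative tissue, with a germline null establishing the probe's background.

**2. Does that concern affect her measurement?**

It does not, because she is detecting Cre mRNA itself and asking about present transcription. A cell that expressed Cre only during development would be negative now, which is the correct answer to her question. Noncarriers have no Cre sequence, so they already supply the proper background control.

**3. How should she finish the analysis?**

She should set her threshold on noncarriers, count coded images, and calculate the Cre-positive percentage of each neuron type per mouse. Comparing D1 and D2 cells within sections is valid here. She can report that adult transgene transcription in the shell is largely confined to D1 neurons.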